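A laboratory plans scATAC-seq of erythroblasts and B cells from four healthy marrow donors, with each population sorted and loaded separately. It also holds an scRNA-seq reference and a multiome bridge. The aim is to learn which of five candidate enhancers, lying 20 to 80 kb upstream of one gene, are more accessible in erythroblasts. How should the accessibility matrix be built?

Each site will seldom be detected in a single cell, and such scanty features can be more useful when added together. When labels must cross a multiome bridge, gene activity scores can outperform peaks, probably for this reason.

That trade pays only if the separate sites are expendable. Here they are the subject of the study. A score covering the gene body and 2 kb upstream would omit all five, and a wider window would merge them. Sorting has already supplied the identities, so no labels need transferring.

Peaks are therefore the right input. Call a common peak set, sum its counts for each population within each donor, and test the five candidates for differential accessibility, with donor included in the model.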